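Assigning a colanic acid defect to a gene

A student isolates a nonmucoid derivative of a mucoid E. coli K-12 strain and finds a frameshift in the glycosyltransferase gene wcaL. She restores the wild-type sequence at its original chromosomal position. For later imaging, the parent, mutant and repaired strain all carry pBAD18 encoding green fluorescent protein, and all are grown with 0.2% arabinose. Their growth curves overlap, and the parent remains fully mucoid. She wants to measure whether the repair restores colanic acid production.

Begin by asking what controls the amount of the enzyme under test. When a glycosyltransferase is itself expressed from a multicopy inducible plasmid, leakage may be sufficient for rescue, and full induction can sometimes suppress polysaccharide production. Such experiments need an uninduced test culture and a wild type carrying the same construct.

Here the plasmid encodes only the fluorescent marker. The repaired wcaL gene has its normal position, copy number and promoter, so arabinose does not drive its overexpression. A conventional comparison of three strains in the existing medium is appropriate.

1. Confirm the repair by sequencing, and retain independently repaired clones if they are available.
2. Start at least three separate cultures each of the parent, mutant and repaired strain.
3. Dilute them to the same density in the usual medium, keeping antibiotic, arabinose, temperature and aeration identical.
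4. Monitor growth and collect all cultures at the same phase, recording their optical densities.
5. Isolate the extracellular polysaccharide and remove free sugars by dialysis, since sugar from the medium can interfere with colorimetric assays. Process a medium blank alongside.
6. Measure fucose against a standard curve, subtract the blank, and divide by culture density.
7. Calculate percent restoration as 100 × (R − M)/(W − M), where R, M and W are the normalized yields of the repaired strain, mutant and parent. Report the variation among replicates.

Interpret the answer directly. A value near 100 supports the frameshift as the cause of the defect. A value near zero means that correcting it is insufficient, and the student should search for another mutation. A reproducible intermediate value suggests that an additional change contributes. Varying the arabinose would alter the brightness of the cells, but would not help to decide among these explanations.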